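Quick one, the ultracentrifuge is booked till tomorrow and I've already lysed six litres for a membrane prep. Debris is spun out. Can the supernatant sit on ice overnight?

Yes, that's usually fine. Your protein is still in its native membrane, and most tolerate a night at that stage well. Cap the bottles, bury them in ice in a lidded bucket, and leave that in the cold room.

Proteolysis is the main risk, so add fresh inhibitors now, either a cocktail or 1 mM PMSF, ideally both since PMSF decays quickly in water. Adding 1 mM EDTA also helps if your protein doesn't need metal ions, provided you wash it out before any nickel column. Top up the reducing agent if you normally use one, and don't add detergent yet.

If you know the protein gets clipped easily, use a high-speed floor centrifuge tonight instead. Around 40,000 to 48,000 × g for 90 minutes to two hours at 4°C, within your rotor and tube ratings, will recover much of the membrane. Keep the supernatant and ultracentrifuge it tomorrow for the smaller vesicles. I wouldn't freeze the whole lysate, since that volume freezes and thaws slowly.

In the morning, repeat the debris spin if any precipitate has appeared, then pellet the membranes as usual. Save a small sample in SDS loading buffer in the freezer tonight and take another tomorrow, so that a blot can tell you whether the wait did any harm.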